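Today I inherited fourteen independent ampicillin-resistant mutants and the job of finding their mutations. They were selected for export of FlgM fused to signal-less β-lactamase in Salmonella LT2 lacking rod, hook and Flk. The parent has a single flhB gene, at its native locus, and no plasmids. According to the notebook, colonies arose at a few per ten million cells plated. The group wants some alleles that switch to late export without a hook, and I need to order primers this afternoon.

Should I expect anything unusual? When a second flhB copy masks the common recessive mutants, rare classes take over, namely secY alleles that send the reporter through Sec and weakened fliP, fliQ or fliR pores. This parent has only one flhB, so nothing masks the common class, and the colony frequency fits that. The rare classes should be about a hundredfold outnumbered or more. I will order flhB primers, sequence all fourteen, and confirm by the usual transduction that resistance travels with each allele.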